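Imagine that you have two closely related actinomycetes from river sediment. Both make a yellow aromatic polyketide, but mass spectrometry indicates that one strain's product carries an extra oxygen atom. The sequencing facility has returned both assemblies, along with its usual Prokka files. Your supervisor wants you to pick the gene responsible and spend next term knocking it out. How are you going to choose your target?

Give antiSMASH the two assemblies as unannotated FASTA files, and let it find the genes itself. For each, type `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir river1 river1.fasta`.

Why pass over the facility's work? Because Prokka, left at its defaults, gives RNA predictions priority. If even a poor tRNA candidate overlaps a coding sequence, on whichever strand, the coding sequence goes. Hand that file to antiSMASH and the gene stays gone. Now suppose the casualty is an oxygenase in the strain whose product has less oxygen. You would have a beautiful explanation, and you would spend a term on a difference that does not exist.

With fresh calls, match the proteins by similarity and order, and attach locus tags afterwards. For any candidate unique to one strain, run tblastn against the other and look between the neighbouring genes. If both carry it intact, consider sequence changes, expression or enzymes outside the cluster. If it really is absent or broken in the strain lacking that oxygen, you have a target worth testing.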